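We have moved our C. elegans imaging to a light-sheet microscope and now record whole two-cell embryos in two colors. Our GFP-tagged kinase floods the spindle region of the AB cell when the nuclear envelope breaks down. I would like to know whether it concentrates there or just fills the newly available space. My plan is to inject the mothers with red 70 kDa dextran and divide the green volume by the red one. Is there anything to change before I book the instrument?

**Best answer:** Change the polymer to polyethylene glycol (PEG). Dextran itself collects in the worm embryo's spindle region after breakdown, whatever microscope you use. If kinase and dextran both rose 1.5-fold, your ratio would read one. Other dextran sizes collect on much the same schedule, whereas PEG does not build up.

Try nonreactive rhodamine-PEG of 20–40 kDa, a first guess for a 70 kDa protein. Inject the gonad at least three hours ahead and image the tracer alone. It should stay out of intact nuclei, then reach a spindle-to-cytoplasm ratio near one, matching free GFP in separate embryos. If it overshoots, switch dye or polymer.

Mask the centrosomes and align your movies on tracer entry. Since you lack early zygote frames, divide each channel's mean spindle intensity by its concurrent cytoplasmic intensity to get N. After PEG levels off, calculate E = N_kinase/N_PEG and report both E and N. An E above one means enrichment, though not necessarily specific binding.

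Evidence for the polymer difference is thin and this division is not formally validated, so keep the tracer-only control.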